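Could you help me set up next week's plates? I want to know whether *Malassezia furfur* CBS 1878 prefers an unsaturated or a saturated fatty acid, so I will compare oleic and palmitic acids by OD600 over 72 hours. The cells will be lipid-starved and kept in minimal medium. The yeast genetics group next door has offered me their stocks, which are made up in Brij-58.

Make your own stocks in Tergitol NP-40. In Brij-58, your starved cells can fail to grow on a usable acid, which would spoil the ranking. This is best established for oleic acid, and its cause is unknown.

Use final concentrations of 1 mM acid and 1% Tergitol. Your strain grows on either acid that way, but not on the detergent itself. Add Tergitol-only wells to catch growth from carried-over lipid, subtract cell-free blanks, and check microscopically that palmitic acid turbidity is really cells. Rank the acids only on growth above the Tergitol-only wells.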